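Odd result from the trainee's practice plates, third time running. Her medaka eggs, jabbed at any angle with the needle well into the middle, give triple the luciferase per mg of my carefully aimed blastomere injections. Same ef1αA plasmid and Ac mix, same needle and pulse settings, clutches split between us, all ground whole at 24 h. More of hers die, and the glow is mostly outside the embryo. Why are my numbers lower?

Your injections are probably fine. Hers go into the yolk, where an ef1αA plasmid gives more whole egg activity than it does in the cell, and grinding whole eggs counts protein made outside the embryo too. The likely source is the yolk syncytial layer, though that is unproven. The glow outside the embryo and her extra deaths are both typical of yolk injection.

Two other things could add to the gap:

- Yolk loss can inflate her activity per mg, because yolk supplies most of the protein. Compare activity per egg and protein per egg, using only live, intact eggs.
- The same pulse may deliver different volumes into yolk and cytoplasm, especially if the tip chips or clogs. Measure drops in oil before and after each batch, and coinject fluorescent dextran to compare the dose retained.

Check your existing readings per egg first. Then split a clutch and have each of you inject both ways, with 15 to 20 eggs per group and some uninjected controls. Image at 24 h and assay the eggs singly, since a few very bright ones can carry a pool. If the high signal follows the site whoever holds the needle, placement is the answer. If it follows her, look at volume and egg stage. To confirm the source, dissect a few embryos off the yolk and assay both fractions, keeping the spilled fluid with the yolk.

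What you do next depends on the goal:

- For bulk enzyme, adopt her route deliberately, with a fine tip and a consistent depth. There is no need to orient the eggs. Start with 2 to 4 nl of 10 ng/µl plasmid and 100 ng/µl Ac mRNA, and inject about a quarter more eggs to cover losses. If you try lower doses, choose by total activity per egg injected so that deaths count. Retest the site if you change promoter, since β-actin gains nothing in yolk.
- For lines or embryonic promoter activity, keep your method and score the embryo itself, because material passes poorly from medaka yolk into the embryo.

Much early expression comes from unintegrated plasmid, but whether the yolk yield holds without Ac is unknown, so compare side by side before leaving it out.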